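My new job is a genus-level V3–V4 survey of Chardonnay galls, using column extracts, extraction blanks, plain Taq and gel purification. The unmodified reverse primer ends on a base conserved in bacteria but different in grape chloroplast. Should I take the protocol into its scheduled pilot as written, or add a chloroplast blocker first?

Kit contaminants come to mind first, but the blanks will expose those. Then there is the reliance on one mispaired end, the sort of obstacle that an error-correcting enzyme can simply remove. With a proofreading polymerase, that can bring chloroplast flooding back, although reports conflict, and I would want a phosphorothioate bond between the last two bases.

Removal needs a 3′-to-5′ exonuclease, though, and plain Taq has none. My mismatch will stay put, and a single one can nearly eliminate chloroplast unaided. I have no reason to buy a blocker or a protected oligo.

I'll run the protocol as written. The scheduled pilot will compare a few extracts with standard primers, and I'll check as usual that chloroplast almost disappears, then set the pooling from the lowest bacterial fraction.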